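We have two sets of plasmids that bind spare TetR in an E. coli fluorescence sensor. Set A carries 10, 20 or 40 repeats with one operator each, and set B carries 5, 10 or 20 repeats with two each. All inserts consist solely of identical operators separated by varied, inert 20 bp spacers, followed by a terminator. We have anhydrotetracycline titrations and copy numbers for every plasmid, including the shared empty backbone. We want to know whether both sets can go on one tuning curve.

Pool the two sets on a single axis of sites per cell, calculated as repeats × operators per repeat × plasmid copy number.

Counting alone would mislead if one set held its operators inside intact promoters. Those tend to capture less TetR than bare operators, even with no gene downstream, and would need their own curve. Here neither insert contains a promoter, and the spacing is the same throughout. A double repeat is simply two single repeats, so no adjustment for context is needed.

We will fit each titration to f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), where I is inducer concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. Nearly flat curves will receive no K. We will then plot K, leak and fold induction against site count, with the empty backbone as zero. More sites should lower K, raise leak and reduce fold induction. After confirming insert lengths by restriction digest, we will take the shortest adequate array from either set.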